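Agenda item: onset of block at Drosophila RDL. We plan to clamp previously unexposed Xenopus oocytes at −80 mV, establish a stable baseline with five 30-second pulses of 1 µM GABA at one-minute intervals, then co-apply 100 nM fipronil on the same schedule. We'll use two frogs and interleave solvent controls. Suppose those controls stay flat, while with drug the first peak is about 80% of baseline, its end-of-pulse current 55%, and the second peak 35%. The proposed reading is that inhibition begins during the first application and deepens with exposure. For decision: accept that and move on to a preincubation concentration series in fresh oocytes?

GABA opens RDL channels, but it can also desensitize them, and thirty seconds of chloride current at −80 mV can shift the chloride gradient. Either effect could produce a sag within a pulse and a smaller peak on the next. However, five baseline pulses on the same schedule would expose cumulative loss, and the solvent controls carry that test through the treatment period. With both stable, desensitization, chloride depletion and rundown cannot reasonably explain peaks falling to 80% and then 35%. Any ordinary sag would affect how much of the 55% value is assigned to drug, but the first peak is already reduced without relying on that value.

The solvent could alter the membrane or receptor, and switching reservoirs could change the flow. The interleaved controls undergo both and remain flat. Using two frogs also makes a peculiarity of one oocyte batch less likely, while normalization to each cell's baseline handles differences in expression.

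Fipronil is hydrophobic, so besides blocking channels it adsorbs to tubing and partitions into the oocyte. Adsorption could lower or delay the delivered dose, but cannot create inhibition before drug arrives. Carryover sufficient to cause this steep decline should also disturb later baselines and controls, and previously unexposed cells bring no block of their own. Retention in the membrane or channel could let inhibition persist, or even grow, during the thirty seconds between pulses. That fits the step from 55% to 35% and still amounts to inhibition deepening with exposure.

Finally, opening the channel may help fipronil reach its site. Because drug exposure and activation advance together, these records cannot separate dependence on time from dependence on use, or supply a binding rate. The proposed reading claims neither. It requires only a deficit during the first application and a larger one afterward, both absent with solvent, and the supposed results provide exactly that.

Accept the reading and proceed to the preincubation concentration series in fresh oocytes.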